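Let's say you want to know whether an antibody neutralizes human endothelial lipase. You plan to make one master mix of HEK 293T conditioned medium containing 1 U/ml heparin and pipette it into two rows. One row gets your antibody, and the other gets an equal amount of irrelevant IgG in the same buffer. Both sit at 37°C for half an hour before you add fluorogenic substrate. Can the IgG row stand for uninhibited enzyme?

It can. Remember when heparin fools us: it speeds the loss of this lipase's activity in warm medium, so if only the test row contains it, decay passes for inhibition. Now look at where our rows came from. They share one master mix and one incubation. Whatever activity heparin costs the antibody row, it costs the IgG row in the same proportion, and that loss divides out. So keep your ordinary control, and calculate inhibition as one minus the ratio of the antibody rate to the IgG rate.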